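Can a label change the thing it is meant to reveal?

Symbiotic bacteria gather into clumps inside young squid. Fit them with a fluorescent sensor for a signalling molecule, and the strain that ought to form the biggest clumps can form small, loose ones, possibly because it makes so much sensor protein. In culture, the sensor seems fine.

Congo red, mixed into agar, stains the polysaccharide that bacteria secrete. Routine amounts can also stunt mutants with weak envelopes, so they look pale and pass for poor producers. In both cases, a standard reporting tool doubles as a treatment.

Now consider a proposal from a fungal laboratory.

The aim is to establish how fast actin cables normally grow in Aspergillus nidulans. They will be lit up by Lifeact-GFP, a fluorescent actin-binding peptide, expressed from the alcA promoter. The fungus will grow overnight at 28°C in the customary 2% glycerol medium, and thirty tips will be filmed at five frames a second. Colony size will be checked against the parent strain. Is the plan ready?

Once again, the reporter is present while the organism does the work being measured. Lifeact is made inside the cell, like the sensor, and its dose is set by custom, like the dye's. If it hinders the cables, all thirty tips will agree on a rate that is too low. There is one important difference: a growth check can expose Congo red, but these colonies will look normal.

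The plan needs a new medium. Although glycerol is considered a moderate setting for alcA, it yields enough Lifeact to stabilize cables, which elongate about six times too slowly and become three times too long. Grow and image the fungus in 2% threonine plus 0.01% glucose. Threonine induces the promoter and glucose represses it, and together they give less Lifeact than glycerol does, largely restoring movement while leaving cables visible. Measure the glucose carefully, because 0.1% nearly extinguishes the signal, and look for cables 2–5 µm long growing at roughly 0.4–0.6 µm/s.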